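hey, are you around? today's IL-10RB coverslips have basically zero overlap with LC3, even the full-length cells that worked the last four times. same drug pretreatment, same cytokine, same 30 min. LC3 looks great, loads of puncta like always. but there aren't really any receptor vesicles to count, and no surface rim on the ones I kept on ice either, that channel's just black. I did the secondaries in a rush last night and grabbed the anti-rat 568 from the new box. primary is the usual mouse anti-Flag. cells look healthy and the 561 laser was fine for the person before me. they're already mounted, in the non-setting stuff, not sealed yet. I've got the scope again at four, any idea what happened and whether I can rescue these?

It's almost certainly the anti-rat secondary. Your Flag primary is mouse, and anti-rat, especially if cross-adsorbed, will barely see it. That explains the missing rim too. The primary should still be bound, so these are very likely rescuable in about two hours.

Flood the coverslip edges with PBS, wait five to ten minutes until they float, and lift gently without sliding, keeping track of the cell side. Wash three times for five minutes, block for 15 minutes, then add anti-mouse 568 at your usual dilution (typically 1:500) for 45 to 60 minutes in the dark. Use your normal staining buffer, including saponin if that's how you permeabilise. Wash three times and remount. There's no need to strip anything.

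First check that your LC3 primary isn't also mouse, or the new secondary will label it and give false overlap. If it is, you'll need isotype-specific secondaries (if the isotypes differ) or fresh coverslips.

Include an ice control and look at it first, because a restored rim confirms the fix. If it's still black, reapply anti-Flag for an hour, then secondary, though that also reveals internal receptor if you originally surface-labelled. Short of time before four? Do just that control and one full-length coverslip, and keep the rest dark in the fridge.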